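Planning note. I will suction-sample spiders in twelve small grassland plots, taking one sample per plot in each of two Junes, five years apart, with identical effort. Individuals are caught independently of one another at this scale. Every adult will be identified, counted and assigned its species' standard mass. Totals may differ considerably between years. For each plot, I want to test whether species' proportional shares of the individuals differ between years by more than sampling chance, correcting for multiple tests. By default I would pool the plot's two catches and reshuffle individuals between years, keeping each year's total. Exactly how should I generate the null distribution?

Reshuffling is valid if, under the null, an individual's species tells me nothing about its year. The usual obstacle in community samples is clumping, which makes individuals behave as fewer independent observations. Here they are caught independently, so that objection is removed.

Do unequal totals matter? With unchanged proportions, the two catches are multinomial samples of different sizes from the same distribution. Conditioning on both year totals and the pooled species counts removes the unknown proportions, and every shuffle reproduces the greater noise of the smaller catch. I therefore have no reason to rarefy. Standard masses don't enter either, because my question concerns shares of individuals. Rare species would undermine a chi-squared approximation, but leave a permutation test valid, if sometimes weak.

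One sample per year is enough for this narrow question. A rejection will mean that the catchable adult composition differed between those two occasions, without establishing a five-year trend.

For each plot, I will make a species-by-year count table, omit species absent in both years, and calculate Pearson's chi-squared statistic. I will then list every adult by species, shuffle the list, assign the first n1 to the first year and the remaining n2 to the second, where these are the observed totals, and recalculate the statistic. This samples without replacement and fixes both margins. After 99,999 shuffles, the p-value is one plus the number of statistics at least as large as the observed one, divided by 100,000. That gives ample resolution near the strictest threshold of 0.05/12. I will apply Holm's correction to the twelve p-values, which remains valid even if plots respond to shared weather.

Given independent captures, I see no material risk of inflated false positives from this null, so I will go ahead with the default reshuffle.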